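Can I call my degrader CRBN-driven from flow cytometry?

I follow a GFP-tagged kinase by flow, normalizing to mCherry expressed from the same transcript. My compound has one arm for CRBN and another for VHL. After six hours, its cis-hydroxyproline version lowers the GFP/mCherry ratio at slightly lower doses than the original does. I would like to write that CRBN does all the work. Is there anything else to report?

Best answer: Each cell's fluorescence reflects both how much compound gets inside and how efficiently that compound destroys the kinase. Your mCherry corrects for expression, but says nothing about drug uptake. Flipping the hydroxyproline stereocenter can raise intracellular exposure, and with CRBN still available, the cis compound can win even when VHL does much of the original's work. For now, your claim is unsupported.

Put the reporter into matched VHL-knockout cells and titrate the original compound beside wild type, sampling several times. A rightward shift or slower maximal loss of GFP measures what VHL was providing. Confirm it in an independent clone. Only if both potency and speed are preserved should you report no detectable benefit from VHL.

To investigate the cis compound's lead, run a CRBN tracer displacement assay on intact and lysed cells, bracketing six hours in the intact ones. Compute IC50(intact)/IC50(lysed) for both molecules. A smaller quotient for the cis form, with equal binding in lysate, points to more available compound. That is an indirect readout with little precedent behind this particular effect, so test it before offering it as the explanation.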